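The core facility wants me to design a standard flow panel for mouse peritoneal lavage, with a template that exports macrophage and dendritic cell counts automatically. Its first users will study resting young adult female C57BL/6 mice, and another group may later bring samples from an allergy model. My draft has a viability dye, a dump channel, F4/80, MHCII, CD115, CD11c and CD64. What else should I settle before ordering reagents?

In resting lavage, F4/80-low MHCII+ cells that stain for both CD115 and CD11c are partly monocyte-derived macrophages and partly, in all likelihood, dendritic cells. CD64 doesn't discriminate between them, so my draft would build that ambiguity into everyone's exports.

I need intracellular RELMα as standard. That means a fixable viability dye, fixation and permeabilization after the surface stain, and a fluorescence-minus-one control for the threshold. I must tell users that this protocol cannot yield live sorted cells.

After dumping T cells, B cells, neutrophils and eosinophils, my template will divide the live F4/80-low MHCII+ gate four ways. CD115− CD11c+ cells export as dendritic cells, and CD115+ CD11c− cells as macrophages. RELMα+ double-positives join the macrophages, while RELMα− double-positives get a separate field called "probable dendritic cells".

This assignment rests on young adult C57BL/6 females at steady state. Type 2 cytokines induce RELMα, so I can't assume it carries over to allergy, and those samples will export by phenotype only. I'll order the antibody and make the four-way template our default for resting mice.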